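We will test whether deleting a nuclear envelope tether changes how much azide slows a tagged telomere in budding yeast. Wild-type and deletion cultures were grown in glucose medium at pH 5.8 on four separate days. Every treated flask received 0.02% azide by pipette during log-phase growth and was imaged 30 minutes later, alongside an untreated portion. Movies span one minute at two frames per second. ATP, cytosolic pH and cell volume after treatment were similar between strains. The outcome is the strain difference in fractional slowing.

A hasty comparison of treated cells alone would mistake any baseline difference in telomere mobility for a different response to azide. Each strain will therefore be normalised to its own untreated sample from that day.

Azide comparisons can also mislead when some cultures are dosed directly and others after a sugar-free wash, since washing substantially weakens the slowing, possibly by limiting acidification. Here every treated flask was dosed directly, and the strains reached similar physiological states. Delivery cannot account for a strain difference, so the standard analysis will proceed without an additional washed arm or any protocol correction.

For each strain, condition and day, we will compute the ensemble mean square displacement and take its slope K across the first ten lags. Fractional slowing will be 1 − K(azide)/K(untreated). We will subtract the wild-type value from the deletion value within each day, then report the mean of the four differences with a 95% t interval. Days will be the replicates. The conclusion will concern the response to directly added azide, without asserting that ATP drives the motion.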